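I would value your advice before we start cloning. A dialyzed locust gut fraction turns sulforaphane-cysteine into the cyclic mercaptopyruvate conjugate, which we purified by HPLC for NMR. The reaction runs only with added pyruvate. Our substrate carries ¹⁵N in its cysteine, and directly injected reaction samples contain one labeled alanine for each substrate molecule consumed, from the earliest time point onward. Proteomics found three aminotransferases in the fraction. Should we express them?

A purified cyclic mercaptopyruvate conjugate can come from a 4-amino analogue that keeps the cysteine nitrogen until workup, so isolation alone leaves the enzyme uncertain. Your unpurified samples already account for that nitrogen, however. It passes to pyruvate, giving alanine one for one, which demonstrates transamination.

Go ahead and express all three candidates. Assay each with the conjugate, pyruvate and pyridoxal phosphate, alongside empty-vector and no-pyruvate controls. Then compare the kinetics of any active enzyme with those of your gut fraction.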